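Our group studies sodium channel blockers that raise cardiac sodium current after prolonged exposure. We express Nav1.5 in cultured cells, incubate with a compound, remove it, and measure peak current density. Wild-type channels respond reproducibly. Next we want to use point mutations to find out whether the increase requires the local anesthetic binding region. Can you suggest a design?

Start with Y1767A, adding F1760A if you can. The residue that matters most for acute block may be dispensable for a chronic, chaperone-like action. With mexiletine, enhancement persists in F1760A and is lost in Y1767A, so relying on the classic blocking residue would point you away from the right region.

Evidence covers few drugs, and each of yours needs its own test. Larger molecules may touch both residues. Before settling on mutants, compare side-chain orientations across channel structures, check local model quality, and consider fenestrations and uncharged drug forms.

Give half of every transfection compound and half vehicle for 24 hours, always including wild type. Wash, then record in roughly 15 mM sodium from about −140 mV, verifying that each construct is fully available.

Express enhancement as treated current density divided by vehicle current density. Test whether treatment interacts with construct, nesting cells within transfections and sizing the experiment from pilot variance. A mutant ratio near one suggests that binding is required, although changed folding or gating remains an alternative explanation.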